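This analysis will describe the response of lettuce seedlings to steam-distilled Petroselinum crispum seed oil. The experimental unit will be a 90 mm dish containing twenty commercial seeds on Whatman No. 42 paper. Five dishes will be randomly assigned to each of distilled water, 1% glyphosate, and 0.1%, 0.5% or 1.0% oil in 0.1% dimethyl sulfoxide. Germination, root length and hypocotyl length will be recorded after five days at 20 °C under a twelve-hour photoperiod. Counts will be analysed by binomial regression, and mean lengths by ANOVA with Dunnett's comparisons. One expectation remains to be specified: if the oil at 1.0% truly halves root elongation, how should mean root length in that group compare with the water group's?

The oil reaches the seeds with DMSO, which the water group lacks, so any solvent effect gets counted as an oil effect. However, 0.1% is only about 14 mM, osmotically trivial and generally well tolerated by lettuce. Even a 5% solvent inhibition would only move the expected ratio from 0.50 to about 0.48.

Next, that little DMSO won't dissolve 1% oil, so some will remain as droplets, soak into the paper or evaporate. This makes the concentrations nominal, but your supposed halving at the applied dose already includes those losses. Mix immediately before dispensing and seal all dishes alike.

Finally, only germinated seeds yield roots. Entering failures as zeros would exaggerate the inhibition, while heavy germination losses would leave a selected set of seedlings. Averaging over germinated seeds avoids the first problem, and your counts will reveal the second.

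You should expect mean root length at 1.0% oil to be about half the water group's, for example 15 mm against 30 mm. With five dish means per group and ordinary scatter, Dunnett's comparison should readily detect that reduction.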